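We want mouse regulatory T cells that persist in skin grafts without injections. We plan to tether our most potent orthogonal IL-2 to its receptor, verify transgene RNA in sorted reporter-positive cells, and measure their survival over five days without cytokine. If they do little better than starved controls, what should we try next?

Most people would blame poor transduction, but your sorting and RNA check cover that.

I would question choosing a permanently attached activator by how well it works when free. Attachment encourages binding, but says nothing about how long the receptor lasts. A tight partner probably engages soon after synthesis and gets the receptor destroyed, although this is untested. Your best soluble IL-2 could therefore leave the cells effectively starved, and you might abandon a workable way of protecting grafts.

Soluble potency can rank these fusions backwards, so try attenuated ligands next, including a selective one around a hundredfold weaker in solution. The evidence is narrow, so keep the original alongside. Cross each with glycine-serine and CD25-derived linkers of 15–26 residues. Withdraw cytokine and read phospho-STAT5 at 15–18 hours after transduction and on day three, against starved and fed controls. For grafting, take the construct whose reporter-positive fraction in unsorted cultures rises most from day one to day five, provided that Bcl-2 and dye dilution agree.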